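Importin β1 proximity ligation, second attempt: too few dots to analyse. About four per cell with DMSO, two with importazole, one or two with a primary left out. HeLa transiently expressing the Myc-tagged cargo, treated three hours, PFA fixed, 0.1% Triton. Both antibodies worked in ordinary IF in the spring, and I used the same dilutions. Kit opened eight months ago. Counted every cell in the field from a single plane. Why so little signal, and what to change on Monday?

My best bet is that you are diluting a real signal by counting untransfected cells and sampling only one plane. If a quarter of the cells express cargo, an average of four dots could mean about twelve per expressing cell in that plane alone. If the slides were kept cold and dark, take z-stacks before Monday and look for a minority of cells with many dots.

I would make these changes, in order:

1. Identify expressing cells by cotransfecting a little GFP plasmid, about a tenth of the DNA. Collect stacks at 0.5 µm spacing and count at least 50 positive cells per condition, comparing similar expression levels. Untransfected neighbours give you an internal background control.

2. Recheck both antibodies by IF on spare coverslips from the same transfection, which also checks cargo expression. Then try PLA at the present concentrations and at two and four times those, with matching negatives. Weak binding by either antibody limits the signal.

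3. Test the kit with a known PLA pair, or two antibodies from different species against your cargo. Eight months is not necessarily too old, but the enzymes and ATP-containing ligation buffer suffer with repeated warming. If this control is weak despite good IF, replace the detection reagents.

4. Check the handling. For Duolink, ligate for 30 minutes and amplify for 100 at 37°C in a humid chamber. Use room-temperature wash buffers and drain well without letting the cells dry.

If the positive control works and expressing cells still have few dots, the complex may simply be too brief, since RanGTP dismantles it on nuclear entry. Cargo bound through importin α may also give a better signal with an antibody against that adaptor. The fallback is co-IP or a pull-down, using release by RanQ69L-GTP to show specificity.

Don't interpret the importazole drop yet. The drug perturbs the Ran and importin β interaction and need not reduce cargo binding, so an NLS mutant is a better negative. Fewer dots could also mean less cargo, since importazole lowers the levels of some transiently expressed proteins. This varies between systems, so compare Myc in drug and DMSO whole lysates.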